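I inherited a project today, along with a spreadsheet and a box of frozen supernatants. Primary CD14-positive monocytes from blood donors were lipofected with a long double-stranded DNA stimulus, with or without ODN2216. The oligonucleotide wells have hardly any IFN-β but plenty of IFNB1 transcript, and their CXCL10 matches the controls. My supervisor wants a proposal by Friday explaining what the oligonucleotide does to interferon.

Numbers like these can arise when cells transcribe their response genes and then largely stop translating. Interferon mRNA sits idle, while CXCL10 mRNA stays on ribosomes and makes the supernatant look reassuring. I therefore cannot infer healthy cells from that column.

Direct evidence for this comes from THP-1 cells. Primary monocytes share the secretion and mRNA pattern, but I must check their translation myself, using fresh cultures.

I will pair the stimulus with ODN2216 or an equal mass of its terminal guanine-to-thymine variant, leave some cells untreated, and count viable cells. Eight hours in, I will add 100 µg/ml cycloheximide and load cytosol onto 10–50% sucrose. Flattened polysome peaks at 254 nm would mean a general arrest.

Each of four fractions gets equal foreign RNA before extraction and RT-qPCR. I will take 2^(Ct_spike − Ct_target) over its sum across fractions, gene by gene, and look for IFNB1 going lighter as CXCL10 goes heavier.

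If donor cells are too scarce, a ten-minute, 1 µg/ml puromycin pulse at six hours, blotted against total protein, will test global synthesis alone.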